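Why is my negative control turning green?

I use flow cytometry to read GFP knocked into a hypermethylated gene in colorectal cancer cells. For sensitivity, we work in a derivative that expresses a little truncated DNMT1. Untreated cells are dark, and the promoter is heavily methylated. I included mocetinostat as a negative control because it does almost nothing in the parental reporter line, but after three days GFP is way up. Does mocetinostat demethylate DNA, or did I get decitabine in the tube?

Probably neither. Your negative control was chosen for cells with intact DNMT1. Scarce, truncated DNMT1 can keep a promoter methylated and dark while leaving it primed, so a class I HDAC, EZH2 or EED inhibitor alone can raise expression roughly tenfold or more. The likely reason is poor recruitment of histone-modifying repressors by DNMT1, although that is a hypothesis resting on one allele in one cell background.

Run both lines through 72-hour single-agent dose series of decitabine, mocetinostat (around 300 nM) and tazemetostat (around 1 µM). Gate on live cells, subtract autofluorescence, and divide treated by vehicle GFP within each line. If vehicle GFP is indistinguishable from autofluorescence, that ratio will be unstable, so check induction by qPCR.

Above all, bisulfite-sequence the promoter from those cultures. I would expect only decitabine to lower methylation. GFP induction with unchanged methylation suggests chromatin-mediated derepression, which you can check by qPCR of other methylated genes and ChIP for promoter H3K27ac gain. Use vehicle as your negative control from now on.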